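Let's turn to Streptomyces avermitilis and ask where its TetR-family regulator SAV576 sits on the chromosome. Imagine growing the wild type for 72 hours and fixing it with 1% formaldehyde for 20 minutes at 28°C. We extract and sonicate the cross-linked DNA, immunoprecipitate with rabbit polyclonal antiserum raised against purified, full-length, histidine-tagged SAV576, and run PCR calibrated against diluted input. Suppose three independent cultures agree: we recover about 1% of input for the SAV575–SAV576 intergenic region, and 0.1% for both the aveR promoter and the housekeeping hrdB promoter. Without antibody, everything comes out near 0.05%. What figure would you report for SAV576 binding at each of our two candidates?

Let's follow a SAV576 molecule at 72 hours. It moves on and off its operator, brushing other DNA in between. Formaldehyde arrives at growth temperature and, over the next minutes, traps it preferentially where it spends most time. Once linked, it stays through sonication and washing. Could twenty minutes also trap passing contacts? Some, but those contribute at hrdB too, along with general serum stickiness. So we take hrdB's 0.1% as our background, since the 0.05% without antibody leaves those contributions out.

Next our molecule meets the antiserum, which might also recognise other TetR proteins through their conserved DNA-binding domains. To explain our result, though, a relative would have to be captured efficiently and occupy this particular region, supplying most of the signal. TetR proteins diverge considerably outside that domain, and commonly bind beside their own genes, so SAV576 is much the likelier occupant. A deletion strain would test that formally, but nothing here points to cross-reaction.

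Now we divide. For the SAV575–SAV576 intergenic region, 1% over 0.1% gives tenfold enrichment relative to hrdB, supporting binding in the cell. For the aveR promoter, 0.1% over 0.1% gives onefold, meaning no detectable specific binding at 72 hours. Its twofold excess over the no-antibody sample is exactly what our negative locus shows. We report tenfold and onefold, with the percentages of input alongside, remembering that 1% measures recovery and is not the fraction of sites occupied.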